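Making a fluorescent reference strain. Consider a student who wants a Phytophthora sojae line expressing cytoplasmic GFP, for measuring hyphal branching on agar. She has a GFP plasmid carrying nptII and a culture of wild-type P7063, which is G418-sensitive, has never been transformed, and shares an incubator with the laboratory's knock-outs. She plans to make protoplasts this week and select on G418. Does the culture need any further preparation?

It needs only the usual growth for making protoplasts. Extra screening belongs to recipients that have already been through nptII selection. Such lines often lose resistance during drug-free subculture while keeping detectable marker DNA, but some stay weakly resistant and give abundant false positives. A P7063 knock-out is therefore chosen for a second round of G418 by complete sensitivity and the absence of detectable nptII transcript, even when its genomic PCR is positive.

The student's culture has never been transformed. It holds no resident nptII, so there is no acquired resistance to lose and no marker transcript to look for. Preliminary passaging and nptII RT-PCR would cost time without informing any choice.

The ordinary procedure applies. She introduces the plasmid by PEG-mediated protoplast transformation and selects on 50 μg/ml G418, plating some protoplasts treated without plasmid as the routine check on selection. She then purifies resistant colonies and confirms that they carry and express GFP before measuring branches. She should make her protoplasts this week, as planned.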